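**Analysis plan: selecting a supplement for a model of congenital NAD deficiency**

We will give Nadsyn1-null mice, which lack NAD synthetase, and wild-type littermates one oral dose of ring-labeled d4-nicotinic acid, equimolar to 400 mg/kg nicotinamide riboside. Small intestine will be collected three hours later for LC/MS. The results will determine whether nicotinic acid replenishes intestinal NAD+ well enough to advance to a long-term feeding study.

**Primary endpoint.** The decision will rest on the change in total NAD+ per mg of tissue. In null intestine, labeled nicotinic acid raises unlabeled NAD+, so an endpoint based on incorporation could lead us to discard a supplement that enlarges the pool.

**Controls and quantification.** Each genotype will include a saline arm. We will measure NAD+ isotopologues M+0 to M+4 against standard curves, correct for natural abundance and sum them for the total.

**Estimates.** Within genotype, we will report the dosed mean minus the saline mean, with 95% confidence intervals, for total, unlabeled (M+0) and labeled (M+3 plus M+4) NAD+. Totals in dosed null mice will also be compared with saline wild types to show how they stand against normal levels.

**Decision.** Nicotinic acid will advance if the interval for the total change in null mice lies above zero, however little label the added NAD+ carries. Because the unlabeled rise has not been established at dietary doses, the feeding study will also measure total NAD+ against an unsupplemented group.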